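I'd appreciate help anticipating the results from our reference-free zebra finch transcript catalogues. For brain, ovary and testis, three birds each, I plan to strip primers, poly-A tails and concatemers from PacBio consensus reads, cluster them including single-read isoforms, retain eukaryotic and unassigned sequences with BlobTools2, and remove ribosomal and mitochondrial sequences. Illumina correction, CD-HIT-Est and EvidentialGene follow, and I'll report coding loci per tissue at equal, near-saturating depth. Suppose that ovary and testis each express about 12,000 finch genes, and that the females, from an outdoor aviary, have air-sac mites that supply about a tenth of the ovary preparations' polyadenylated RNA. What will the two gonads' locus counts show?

Suppose the finished catalogues suggest that ovary expresses far more genes than testis, although every quality check passed. Working backwards, EvidentialGene accepts convincing coding sequences from any species. CD-HIT-Est will not merge mite and bird sequences, and Illumina correction simply polishes both. Ribosomal and mitochondrial filtering leaves mite nuclear messages intact. The blind step is the BlobTools2 rule, because mites are eukaryotes and their transcripts are retained whether identified or unassigned.

The size of the effect depends on transcript diversity more than on RNA share. A tenth of a million reads, for example, is 100,000 mite reads, drawn from whole animals expressing roughly 10,000 genes. At near-saturating depth, with single-read isoforms kept, thousands of those genes should appear. Equal depth offers no protection, and losing a tenth of the reads barely reduces finch gene recovery.

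Fragments and erroneous singletons could also inflate the counts, but correction and collapsing limit them, and they should affect both gonads broadly alike.

The ovary catalogue should therefore show substantially more coding loci, as a rough estimate 17,000 to 22,000 against about 12,000 for testis, despite equal numbers of expressed finch genes. The excess will be mite genes. Before counting, remove arthropod-assigned sequences and require alignment to the zebra finch genome or, to stay reference-free, a best match to birds, reporting unassigned loci separately. The two counts should then converge.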